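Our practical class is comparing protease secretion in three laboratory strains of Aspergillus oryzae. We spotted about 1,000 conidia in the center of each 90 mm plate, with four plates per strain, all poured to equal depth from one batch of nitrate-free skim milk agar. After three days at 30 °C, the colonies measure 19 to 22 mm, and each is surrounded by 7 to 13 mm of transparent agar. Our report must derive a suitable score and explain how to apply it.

Start with what makes the agar transparent. The fungus releases protease, which diffuses and digests the milk protein that scatters light. By the time of reading, digestion has reached a radius h. Meanwhile, the colony has grown to a radius c. The clear band outside it has width h − c. Since diameters are easier to measure, write H = 2h and C = 2c, which gives a width of (H − C)/2.

The expression shows when the score can fail. If the colony advances as fast as digestion, the width falls toward zero however much enzyme is secreted. Rapidly spreading A. oryzae can do this. The answer then is to follow 3 days at 30 °C with 7 days at 4 °C, so that the colony stops while its enzyme slowly clears more agar.

Your plates, however, have at least 7 mm of clearing beyond every colony, and the colonies are similar in size. None has overtaken its halo. You can score them today in the ordinary way, with no cold hold.

1. Photograph and read all twelve plates in one session, because halos change with time.
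2. Check that the agar far from each colony is still opaque, so that the outer boundary is meaningful.
3. Measure C and H along two perpendicular lines through the center, and average each pair.
4. Calculate (H − C)/2 for every plate. For example, a 20 mm colony in a 40 mm clearing would score 10 mm.
5. Report C, H, and the width for each strain, with the mean and spread of its replicates.

Equal inoculum, depth, medium, and incubation time make this a fair rough comparison. Width also depends on how well the enzymes diffuse, so avoid interpreting small gaps or assuming the same order in koji. An important difference should be confirmed in culture supernatants at the relevant pH and temperature.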